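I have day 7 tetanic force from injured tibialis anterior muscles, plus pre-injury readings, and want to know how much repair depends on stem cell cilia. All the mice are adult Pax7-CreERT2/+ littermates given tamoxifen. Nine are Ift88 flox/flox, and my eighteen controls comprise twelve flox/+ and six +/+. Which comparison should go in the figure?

Take the twelve flox/+ mice out of your control group first. Tamoxifen has deleted one Ift88 copy in their muscle stem cells, and that alone can reduce ciliation and regeneration.

Leaving them in multiplies the true knockout difference by (1 − ph), where p is their share of the controls and h is their deficit as a fraction of the knockout's. Your p is 2/3, so if they fall halfway, you lose a third of the effect.

Divide each day 7 reading by that mouse's baseline. Compare the nine knockouts with the six +/+ mice using Welch's t test, and report the difference with its confidence interval. Plot the heterozygotes in their own column, and estimate h as (wild type − heterozygote)/(wild type − knockout).

Evidence on the size of their deficit is thin, so check ciliation too. Stain uninjured fibers for PAX7, FOP and detyrosinated tubulin, and compare the percentage of stem cells with a ciliary shaft per mouse. Keep three groups even if the heterozygote difference is nonsignificant.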